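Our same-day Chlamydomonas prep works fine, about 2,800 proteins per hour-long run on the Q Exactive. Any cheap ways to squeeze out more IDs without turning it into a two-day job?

That's already a respectable result, so I'd keep the prep and start with the software and acquisition.

1. Reprocess existing files in FragPipe with MSBooster and Percolator. Rescoring is free for academic use and usually adds identifications at the same 1% FDR. Match between runs also helps fill gaps across replicates.
2. Try DIA with a predicted library in DIA-NN, probably your biggest potential gain. On a classic Q Exactive, start with about 25 windows of 20 m/z across 400 to 900 at 17,500 resolution, aiming for at least six points per peak.
3. Reshape the gradient so peptides elute evenly across the hour, and compare loads of 0.5, 1 and 2 µg. For DDA, set dynamic exclusion to around 20 to 30 seconds.
4. If more than about 20% of peptides have missed cleavages, add Lys-C at 1:100 alongside the trypsin. If digests are still green, SP3 cleanup removes pigment in under an hour.
5. When you can spare instrument time, collect three to six high pH reversed phase StageTip fractions. This adds an hour or two with drying and helps you see past Rubisco and the light-harvesting proteins.

Test one change at a time on a pooled digest, in duplicate, so you can tell small gains from run-to-run variation.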